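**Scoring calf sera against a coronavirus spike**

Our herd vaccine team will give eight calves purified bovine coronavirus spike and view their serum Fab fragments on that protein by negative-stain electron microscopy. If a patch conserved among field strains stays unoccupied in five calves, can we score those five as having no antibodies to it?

**Best answer**

First reimage all five on a stable, related spike that retains the patch, alongside a fresh vaccine-spike preparation, with Fab input and particle counts matched. In rabbits vaccinated with HIV-1 trimer AMC011, the related AMC009 exposes responses that the vaccine trimer misses. That isn't a given in cattle, but it would mean scoring responders as negative.

If only the relative reveals more sites, map all eight on both. If the repeat does, try replicates or extra particles first. If neither does, keep your vaccine spike. Score what stays empty as "not detected with these probes."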